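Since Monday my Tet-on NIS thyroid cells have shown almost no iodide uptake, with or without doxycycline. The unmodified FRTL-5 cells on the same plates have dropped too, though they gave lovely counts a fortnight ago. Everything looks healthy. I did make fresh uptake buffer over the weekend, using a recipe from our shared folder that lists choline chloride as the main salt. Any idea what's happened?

It's almost certainly the buffer. Choline chloride replaces sodium chloride in the sodium-free negative control for these assays, and you've probably picked up that recipe. NIS carries two sodium ions in with each iodide, so without sodium both the induced transporter and the native one in FRTL-5 stop working, while the cells look perfectly healthy.

Remake it with about 137 mM NaCl as the main salt, or use HBSS containing calcium and magnesium, plus 10 mM HEPES at pH 7.4. Check any pre-made wash and iodide working solutions too, in case they came from the weekend batch.

To confirm, run one plate of FRTL-5 in triplicate, comparing the choline and sodium buffers, each with and without 100 µM perchlorate to block NIS. Use your usual iodide concentration for about 30 minutes at 37°C, then wash twice quickly in ice-cold buffer, since iodide leaks out fast. Include Tet-on wells with and without doxycycline if you have some ready. You should see perchlorate-sensitive uptake return only in sodium.

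If counts stay low in sodium, I'd check these in order:

- The tracer may have decayed or been misdiluted, or the counter window changed. Count an aliquot of the uptake mix against your earlier input counts, and remake it from fresh stock if it's low.
- Too much unlabelled iodide would compete with the tracer. Remake the carrier stock, aiming for about 10 µM in the assay.
- The TSH may have gone off, which lowers native NIS, although it wouldn't readily explain losing the doxycycline response. Give the cells fresh TSH at about 1 mU/ml for two to three days and retest.

I wouldn't thaw new cells or troubleshoot the induction yet, but do repeat everything measured since Monday. Keep the choline buffer as your sodium-dependence control, and rename the shared recipe so that it doesn't catch the next person.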